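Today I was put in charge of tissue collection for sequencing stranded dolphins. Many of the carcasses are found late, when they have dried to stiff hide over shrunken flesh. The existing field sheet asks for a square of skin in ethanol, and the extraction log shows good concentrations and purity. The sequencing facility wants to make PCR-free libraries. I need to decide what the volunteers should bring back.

What do these libraries need? They need sufficiently long DNA, and nothing in my log measures length. A tube of short fragments can be just as concentrated as a tube of long ones. On a mummified animal, the skin has taken the sun and weather, while the muscle has dried under cover. That is probably why muscle can hold more intact DNA despite yielding less.

I will change the sheet for mummified carcasses. Volunteers will cut deep back muscle, below and behind the dorsal fin, and bag it for the −20 °C freezer. I must tell them to add no ethanol, since muscle kept in it at room temperature can lose the advantage. They should take enough for several extractions, because some will give almost nothing. I expect extra tissue to compensate, though that is unproven. They will still put skin in 96% ethanol as a backup.

Experience elsewhere is mixed, so I will compare the first paired extracts by electrophoresis before making the change permanent.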